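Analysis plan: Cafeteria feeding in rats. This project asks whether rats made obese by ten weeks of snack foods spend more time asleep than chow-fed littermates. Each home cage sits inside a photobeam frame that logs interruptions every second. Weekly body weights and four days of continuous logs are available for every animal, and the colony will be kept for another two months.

Photobeam counts will be reported only as locomotor activity, per rat, by light phase and two-hour interval. The sleep endpoint will come from EEG/EMG in both groups, since diet can shift sleep without shifting movement to match.

We will not convert pauses into sleep. In diet-induced obese mice, that conversion can hide a real sleep excess, whether the threshold is 20, 30, 40 or 50 seconds. Whether rats share this failure is uncertain, so any later use of beam scoring will require agreement with simultaneous EEG in each group and phase.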